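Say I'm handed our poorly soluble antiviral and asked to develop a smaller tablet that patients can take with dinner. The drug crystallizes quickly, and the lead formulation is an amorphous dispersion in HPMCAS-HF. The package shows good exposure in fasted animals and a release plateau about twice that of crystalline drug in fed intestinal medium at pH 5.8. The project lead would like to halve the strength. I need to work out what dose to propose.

The usual move is to scale the dose down by the advantage in standard fed medium, but that trusts one pH to represent a whole meal. A fast-crystallizing drug in this polymer can supersaturate at 5.8 and manage only crystalline solubility at 5.0–5.5. Whether ours behaves that way is unknown, so I'll check.

I'll measure crystalline solubility, Cs, in FeSSIF V2 at each test pH by stirring excess crystals for 48 hours at 37 °C and ultracentrifuging. Then I'll load about twice Cs and compare dispersion and crystalline tablets at pH 5.0 and 5.8, with paddles at 75 rpm and 37 °C.

If only the dispersion loses rate or plateau, I'll add pH 5.5 and 6.0, inspect the residue for crystals and move fed/fasted dosing with matched tablets to the front of the schedule. Otherwise, I'll try a long, gently stirred gastric exposure, since food might hold a tablet in the stomach, where it could gel or crystallize.

I'll base the proposed strength on exposure measured with food.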